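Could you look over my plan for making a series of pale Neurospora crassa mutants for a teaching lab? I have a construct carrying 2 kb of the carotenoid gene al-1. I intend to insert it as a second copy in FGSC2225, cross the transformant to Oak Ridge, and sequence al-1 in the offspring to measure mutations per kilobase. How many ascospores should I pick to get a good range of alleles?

Change the host first, because picking more spores is unlikely to help. FGSC2225 (Mauriceville) carries a mutant rid gene and is largely deficient in repeat-induced point mutation (RIP). RIP precedes nuclear fusion, so do not count on Oak Ridge to supply it.

Transform a proven proficient Oak Ridge stock instead. If you already have transformants, cross the duplication into that background, select progeny carrying both copies and functional rid, and cross again.

Poor mutagenesis of constructs in Mauriceville is inferred from its native repeats. Whichever host you use, sequence al-1 in some pilot progeny before scaling up.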